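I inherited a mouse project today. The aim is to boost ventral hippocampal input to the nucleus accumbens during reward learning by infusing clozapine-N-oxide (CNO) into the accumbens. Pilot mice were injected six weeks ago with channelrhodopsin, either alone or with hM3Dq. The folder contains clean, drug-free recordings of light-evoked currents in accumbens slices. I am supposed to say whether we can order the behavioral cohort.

These currents arise when light makes severed hippocampal axons release glutamate onto the patched neuron. The hippocampal cell bodies are gone, so the familiar excitation of those cells by hM3Dq cannot tell me what CNO will do here. At rat ventromedial prefrontal terminals in the basolateral amygdala, it can cut transmission by about a third. That evidence is slim and results differ among labs, so I need to measure the direction in our mice.

I will hold cells at −70 mV in picrotoxin and set responses near 100 pA, using flash pairs separated by 50 ms every 30 seconds. After five steady minutes, I will wash in 10 μM CNO. The last five minutes give me the drug value for 100 × (CNO − baseline)/baseline, and my test will be two-sided.

If the first response shrinks while second divided by first grows, I will suspect reduced release, provided the channelrhodopsin-only cells stay steady. I will approve the order only if transmission increases. Anything else means validating another way to drive this input.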